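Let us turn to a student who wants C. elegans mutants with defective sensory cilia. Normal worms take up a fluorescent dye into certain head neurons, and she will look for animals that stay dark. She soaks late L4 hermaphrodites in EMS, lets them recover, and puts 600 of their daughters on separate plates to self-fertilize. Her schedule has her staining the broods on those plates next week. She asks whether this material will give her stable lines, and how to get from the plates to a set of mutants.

A worm geneticist will notice at once that the animals being stained are F2s, the grandchildren of the treated worms. That tells us her late L4 parents were a sound choice.

Recall when parental age does cause trouble. EMS damages a base, and a variable number of divisions may pass before the damage becomes a permanent mutation. After late treatment, this can occur within the F1 embryo. If you pick that F1 for a dominant phenotype, you may have a mosaic that looks mutant and transmits nothing. For such screens we treat larvae at about L2, so that mutations become fixed in the parent's germline, and the resulting sibling clusters are smaller than you might fear.

Our student, however, never chooses an F1 by its appearance. Any induced mutation that is homozygous in an F2 has already traveled through the F1's sperm and eggs. A mutation confined to the F1's body never becomes a candidate. She has no reason to start again with younger parents, and she proceeds in the ordinary way.

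First, she stains each brood separately, alongside untreated wild-type worms to show that the dye is working. Second, she examines a few dozen animals per plate, expecting about a quarter to stay dark when the mother was heterozygous for a fully penetrant recessive allele. Third, she singles several dark animals from each positive plate, in case some are sterile. Fourth, she stains their offspring to confirm the defect and keeps one line per F1 plate, since siblings will share the allele. Fifth, she backcrosses the lines and sorts the recessive ones by complementation.

Finally, she reports the scale of the screen as twice the number of F1 broods scored. If all 600 are usable, she has examined about 1,200 haploid genomes.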